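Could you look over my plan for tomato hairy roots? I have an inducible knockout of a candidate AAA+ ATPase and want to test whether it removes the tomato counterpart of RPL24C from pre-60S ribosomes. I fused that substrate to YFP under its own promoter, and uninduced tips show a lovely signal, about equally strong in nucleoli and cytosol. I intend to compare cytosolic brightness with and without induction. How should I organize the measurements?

Change the reporter before booking the microscope. Your cytosol is already bright, and fluorescence cannot distinguish free protein from protein trapped on ribosomes. Arabidopsis RPL24C-YFP has that same starting pattern and actually loses cytosolic signal when release is blocked, so waiting for a rise could make you reject the right ATPase.

1. Fuse YFP to the N terminus of tomato's NOG1-1 counterpart. Judging from yeast, its release should require prior removal of your substrate.
2. Proceed only if uninduced tips have bright nucleoli and a nearly dark cytosol. Check shuttling with 10 µg/mL leptomycin B, which should hold the fusion in the nucleus.
3. Image induced and control tips with the same settings, starting around day three. Look for mean cytosolic intensity minus background to exceed the variation among controls.
4. Collect cytosolic 60S fractions from sucrose gradients for mass spectrometry, normalizing to total signal. The counterparts of RPL24C, NOG1-1 and BUD20 should all be enriched.

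I am extrapolating from limited Arabidopsis evidence, so check the timing in tomato and keep the last step, since other maturation defects might also shift the reporter.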